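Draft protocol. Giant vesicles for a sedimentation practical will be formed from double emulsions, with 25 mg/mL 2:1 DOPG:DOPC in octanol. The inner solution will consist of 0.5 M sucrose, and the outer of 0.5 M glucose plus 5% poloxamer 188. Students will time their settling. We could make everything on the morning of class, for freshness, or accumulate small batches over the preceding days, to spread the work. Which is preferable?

Comments. The first schedule stakes everything on an additive concentration taken out of its customary mixture. What keeps a droplet whole under one set of conditions can break it under others, and a single late run leaves no time to adjust.

These solutions omit glycerol, so the 5% poloxamer may rupture vesicles when their octanol separates. Students would then have floating oil and little that sinks. This is severe in some laboratories and absent in others, and why is unknown. Take the second schedule and use it as follows.

1. Add a soluble dye inside the first small batch, label the membrane fluorescently, and count filled vesicles. If they are plentiful, keep the recipe.
2. If you see few, with free oil and dye everywhere, try 0.1% w/v poloxamer outside and 0.02% inside.
3. If oil then remains attached, try confined flow near 1 mm/s, or increase lipid or DOPG. These adjustments rest on one salt-free setup.
4. Spin any still-capped vesicles at 2,000 × g for one minute, and recheck dye retention.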